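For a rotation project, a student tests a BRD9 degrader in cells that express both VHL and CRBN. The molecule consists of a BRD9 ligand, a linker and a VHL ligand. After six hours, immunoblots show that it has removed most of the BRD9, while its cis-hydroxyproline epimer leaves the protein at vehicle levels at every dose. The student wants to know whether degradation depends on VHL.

1. When can an epimer comparison mislead?

It can mislead when the molecule also recruits a second ligase. Higher epimer exposure can then boost the surviving route and mask VHL's contribution.

2. Could that happen with this compound?

No. The cells contain CRBN, but the molecule has no ligand for it, so there is no second arm to compensate.

3. What should the student conclude?

The epimer works as an ordinary yes-or-no control. An active parent and an inactive epimer support VHL-dependent degradation, and the student can report that.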